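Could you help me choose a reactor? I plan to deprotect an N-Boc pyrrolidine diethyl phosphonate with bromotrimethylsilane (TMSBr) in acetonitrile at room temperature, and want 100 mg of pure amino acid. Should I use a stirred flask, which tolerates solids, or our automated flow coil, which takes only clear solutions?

Either way, the pieces you cut off stay beside a newly exposed reactive group. A step that permits a second reaction can turn the wanted compound into a close relative. Solvent extraction does this to one brominated pollutant, probably by rearrangement, so its expected peak reads low.

Your esters release two equivalents of ethyl bromide, which can ethylate the unmasked amine at room temperature, even without base, costing yield and purity. The evidence comes from piperidines, so for your ring it is a suspicion.

Choose the flask, because it accepts a solid trap. On a small portion, try three to four equivalents of thiol, as 3-mercaptopropyl silica, and six of triethylamine before adding about five of TMSBr. After workup and desalting, check for material 28 mass units heavy with N-ethyl protons near 3.2 ppm.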